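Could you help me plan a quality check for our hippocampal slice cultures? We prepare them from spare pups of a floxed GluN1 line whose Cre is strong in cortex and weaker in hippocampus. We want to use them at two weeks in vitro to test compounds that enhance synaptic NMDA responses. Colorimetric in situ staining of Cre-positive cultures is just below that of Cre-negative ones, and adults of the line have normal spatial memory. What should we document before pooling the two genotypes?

The natural first move is to compare staining intensity and pool the cultures if it is close. I would hold off, because tissue that stains almost normally can lack NMDA currents in around half its neurons. Deletion is decided within each cell, color development is nonlinear, and expressing neighbors probably cover the gaps. Adult memory may need only the remaining cells, whereas your compounds would have no target in the deleted ones.

Base the decision on a count of responsive neurons.

First, locate Cre activity with a reporter, and sample each subfield you will use at two weeks in vitro. Include cultures from several pups of each genotype. Treat the reporter only as a map, since it switches on after one recombination and receptor loss requires two.

Next, hold each neuron near −77 mV and record spontaneous excitatory events in a magnesium-free bath with GABA receptor blockers and 15 µM glycine. Wash in 20 µM NBQX. Persistent slow events that 50 µM D-AP5 then abolishes identify a positive cell. A cell with only fast events, all removed by NBQX, is negative. This individual classification matters most, since mean amplitudes cannot distinguish a mixed population from a uniformly weakened one.

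Then validate the calls. Essentially all Cre-negative floxed cells should be positive. Negative cells must have had clear baseline events, and their twenty largest over two minutes should show quicker rise and decay than those of positive cells.

Finally, divide negative cells by cells tested. Give the pup count and an exact binomial interval, accounting for cells from the same pup. Budget 3.84p(1−p)/d² independent cells for expected fraction p and margin d, which is 96 for 0.5 ± 0.1.

The figure of one half has little evidence behind it and does not predict your cultures. Until you have measured their synaptic responses, test compounds on Cre-negative slices.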